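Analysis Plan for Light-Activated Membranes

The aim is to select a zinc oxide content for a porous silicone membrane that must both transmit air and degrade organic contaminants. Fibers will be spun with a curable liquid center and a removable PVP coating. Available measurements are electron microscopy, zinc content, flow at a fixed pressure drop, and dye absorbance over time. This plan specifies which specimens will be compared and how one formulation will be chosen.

The first endpoint will be airflow at 100 Pa through fully washed specimens. Fresh-fiber images, low zinc content and rapid dye loss will not qualify a specimen, because a fused, nearly airtight film can show all three. Spinning ZnO within the PVP coating can cause exactly that outcome, so candidates will receive particles only after their fibers have set.

Each mat will undergo 24 hours at 100 °C and three ethanol washes. It will then be UV-grafted in 0.1–0.35 mg/mL ZnO in isopropanol (365 nm, 5 mW/cm², two hours), rinsed and dried. Supplied doses will span 4–14% of membrane mass.

Flow and fiber fusion will be judged against several particle-free mats spun alongside, since nominally identical mats differ widely. Only candidates that remain open will proceed to dye testing. We will select the smallest dose giving adequate degradation relative to a UV-exposed, particle-free control.

Why shell particles promote fusion is unproven, so we will report any fusion without assigning a mechanism.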